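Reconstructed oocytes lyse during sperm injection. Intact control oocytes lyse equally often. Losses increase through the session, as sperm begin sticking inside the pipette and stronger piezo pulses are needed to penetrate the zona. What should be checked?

Check the injection pipette first. Equal lysis in controls points away from reconstruction, and sticking sperm with weakening zona penetration suggests a fouled tip. Stronger pulses then damage the oolemma.

1. Replace the pipette and return to your starting piezo settings. Immediate recovery implicates the tip. Rinse in clean PVP between injections, and change pipettes when sticking starts.
2. Check the drops for debris and evaporation. If a new tip fouls quickly, make a fresh dish with fewer sperm, fully covered with oil. Use 10 to 12% PVP and renew the sperm drop about every 30 minutes.
3. If a clean tip still drills poorly, check for air bubbles, a displaced or broken mercury or Fluorinert column, and a loose holder.
4. If drilling recovers but lysis persists, check temperature and time on the stage. Work in batches you can finish in 10 to 15 minutes. Mouse oocytes survive better injected at room temperature and rested there for about 10 minutes.

Keep separate zona and oolemma settings, breaking the membrane with one pulse at the lowest effective strength and injecting minimal PVP. Prepare spare pipettes, and test five to ten controls before risking reconstructed oocytes. If fresh tips and drops both fail, try another holder or piezo unit.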